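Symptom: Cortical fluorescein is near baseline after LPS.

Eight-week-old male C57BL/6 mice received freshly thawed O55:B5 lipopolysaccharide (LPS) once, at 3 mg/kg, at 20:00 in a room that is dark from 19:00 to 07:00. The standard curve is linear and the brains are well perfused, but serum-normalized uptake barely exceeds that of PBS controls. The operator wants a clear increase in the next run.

Likely cause: One exposure is often insufficient. Avoid stepping up to 5 mg/kg, which gains some leak at the price of deaths.

Remedy: Reduce the dose to 2 mg/kg and inject it intraperitoneally at 20:00 two nights running, under red light. Base both volumes on starting weight. Give fluorescein 24 hours after the last injection. This usually produces reliable leak with minimal mortality.

Check: The supporting data are sparse, and success varies by laboratory. Make sure a small batch survives and reads clearly above time-matched controls before committing more animals.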